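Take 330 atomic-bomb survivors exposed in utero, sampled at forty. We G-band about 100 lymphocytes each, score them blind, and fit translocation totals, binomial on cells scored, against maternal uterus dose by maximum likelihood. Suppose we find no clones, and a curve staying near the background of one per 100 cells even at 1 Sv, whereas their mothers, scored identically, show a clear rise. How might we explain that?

We first ask whether 100 cells per person could hide a real rise. That is too few to characterise an individual, but the fit draws on about 33,000 cells, with roughly 330 background translocations. Even ten survivors near 1 Sv would supply 1,000 cells, enough to distinguish the expected ten translocations from a severalfold excess. The mothers show that our scoring detects decades-old damage and that the assigned doses are meaningful, and penetrating radiation that reached the uterus also reached the fetus.

We therefore look to the fate of the irradiated cells. Lymphocytes sampled at forty descend largely from fetal precursors that went on to expand enormously. If damaged precursors died readily or were outgrown, their translocations would vanish, whereas the mothers' long-lived lymphocytes and stem cells could retain theirs. More accurate fetal repair could also contribute, and adult blood cannot separate these routes. Our most likely explanation is that the fetuses were damaged, but built their lasting lymphocyte pool mainly from cells that escaped injury or repaired it correctly.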